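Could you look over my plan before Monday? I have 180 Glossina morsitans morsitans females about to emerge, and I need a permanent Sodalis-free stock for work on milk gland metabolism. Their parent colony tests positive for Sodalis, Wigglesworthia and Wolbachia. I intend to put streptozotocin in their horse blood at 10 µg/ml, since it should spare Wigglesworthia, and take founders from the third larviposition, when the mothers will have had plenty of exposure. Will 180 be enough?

Lower the dose to 0.5 µg/ml, give it at every meal, and keep pupae from every cycle. At 10 µg/ml you should expect no third larviposition, however many females you start with. Concentrations of 2.5–20 µg/ml wither the ovaries and limit each mother to one larva at most, even though her Wigglesworthia density looks healthy. The lower dose lets her keep breeding and still yields offspring without Sodalis.

Begin at emergence, feed on alternate days, and mate the females at three to four days old. Set aside an untreated cage and compare larvae per surviving female for at least two cycles. Should deposition stop, examine the ovaries as well as Wigglesworthia.

Screen each cycle's offspring by exochitinase qPCR and microaerophilic culture, with untreated flies as positives. Check Wigglesworthia and Wolbachia copies per host genome against age-matched controls. Breed the cleared cohorts together on plain blood, test their progeny, and repeat every two weeks.

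The dose has support from only one colony, so let your control cage tell you whether it suits yours.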